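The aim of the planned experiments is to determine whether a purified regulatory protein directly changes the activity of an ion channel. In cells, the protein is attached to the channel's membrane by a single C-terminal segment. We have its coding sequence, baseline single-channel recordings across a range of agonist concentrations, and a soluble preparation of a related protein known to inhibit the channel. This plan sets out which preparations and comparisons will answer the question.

Base the primary comparison on full-length protein whose tail and membrane activity have both been verified. Copying the relative's soluble design could erase the effect. Purified Bcl-xL, for example, appears to need its anchor to inhibit IP3R1, although Bcl-2 does not. That evidence is narrow, so test the requirement directly for this protein.

Admit a batch only after intact mass or isoelectric focusing excludes clipping, which ordinary gels and N-terminal tags can miss. Also require activity in a separate membrane assay, such as suppression of Bax-mediated liposome leakage for an antiapoptotic protein. A high melting temperature is no substitute, because removing an anchor can raise stability while lowering activity.

Measure open probability across a protein titration, using submaximal agonist to detect inhibition and threshold agonist to detect sensitization. Include vehicle, the truncation at matched concentrations, and the inhibitory relative. Assess specificity with a full-length mutant that disrupts channel binding but retains activity in the separate assay. If the full-length protein and the relative work while the truncation fails, report an anchor requirement limited to this assay and these concentrations.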